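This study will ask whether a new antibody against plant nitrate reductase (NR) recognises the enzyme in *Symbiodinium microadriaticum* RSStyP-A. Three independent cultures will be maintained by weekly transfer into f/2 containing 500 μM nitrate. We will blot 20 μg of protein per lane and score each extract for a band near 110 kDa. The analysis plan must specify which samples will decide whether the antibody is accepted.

Routine cultures of this strain yield weak or missing NR bands even in exponential growth, so their blank lanes will count against neither the antibody nor nitrate assimilation. Scoring will use cells given a treatment that reliably produces the band: four days in nitrogen-free f/2, then 500 μM nitrate without ammonium at 150 μmol photons per square metre per second, sampled after three and six hours. Failure of purified plant NR or the cytochrome f loading control will trigger troubleshooting. We will accept the antibody if the induced extracts consistently show the expected band.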